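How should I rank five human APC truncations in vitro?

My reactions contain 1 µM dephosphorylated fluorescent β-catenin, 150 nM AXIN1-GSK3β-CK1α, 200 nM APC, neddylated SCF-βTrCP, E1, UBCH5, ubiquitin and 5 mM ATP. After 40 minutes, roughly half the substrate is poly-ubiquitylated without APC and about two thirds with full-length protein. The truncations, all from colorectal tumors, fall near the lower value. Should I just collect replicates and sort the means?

Best answer: Change the conditions first by partially inhibiting GSK3 in every comparison tube, including the no-APC reference. Your AXIN1 complex converts half the substrate alone, which caps stimulation at twofold and makes partly active truncations look inactive. Replicates cannot lift that cap. Slowing GSK3 lowers the baseline more than the APC-assisted signal, so expect the window to widen to around sixfold.

Begin with 5 µM CHIR-99021, added before ATP, and stop at 30 minutes. That optimum has limited support, so check 0 to 20 µM at 15, 30 and 60 minutes with equal DMSO. Keep the condition with the best wild-type/no-APC ratio, provided the baseline is quantifiable and substrate remains.

In the β-catenin channel, measure f as signal above the di-ubiquitylated band divided by the lane total. Report [f(variant) − f(no APC)]/[f(wild type) − f(no APC)] from three independent runs, and interpret the scores as tiers. Use kinase-dead GSK3β for your negative control, because this much inhibitor will not stop the reaction at your ATP concentration.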